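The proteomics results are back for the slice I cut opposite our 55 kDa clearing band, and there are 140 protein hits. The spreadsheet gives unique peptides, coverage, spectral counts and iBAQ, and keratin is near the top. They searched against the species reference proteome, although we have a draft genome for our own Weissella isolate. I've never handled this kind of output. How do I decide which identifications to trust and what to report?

Ask the facility to search the data again against your draft genome's predicted proteins plus a contaminant database. Your enzyme could be strain specific or encoded by a prophage or plasmid, and so missing from the reference. This needs only a protein FASTA file, which Bakta or Prokka can generate.

Keep identifications that pass a 1% false discovery rate at peptide and protein level and have at least two unique peptides. Set aside keratin, trypsin and anything from your substrate cells. Keratin is routine handling contamination, and 140 hits is normal for a slice from a crude sample.

Rank the remainder by iBAQ, which approximates relative molar abundance, using coverage and spectral counts as support. The top hit may well be a housekeeping protein, since a minor enzyme can clear a strong band. Run the list through InterProScan and SignalP, looking for NlpC/P60, CHAP, amidase, GH25, GH73 or M23 domains, often alongside LysM or SH3b. Favour proteins of roughly 45 to 65 kDa after signal peptide removal, but keep convincing hydrolases outside that range, because processing and anomalous migration are common. Peptides confined to one part of a larger protein suggest a fragment.

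If nothing fits, check the abundant hypothetical proteins with HHpred or Foldseek and request a six-frame genome search. If several fit, submit a fresh band with slices from just above and below it, and see which candidate peaks with the activity.

Report the database, search software, settings and thresholds, then each candidate's locus tag, predicted mass, domains, unique peptides, coverage and share of iBAQ after removing contaminants. Put the full list in a supplement and deposit the raw data in PRIDE. Call your best hit a candidate until the recombinant protein shows activity or a knockout loses the band.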